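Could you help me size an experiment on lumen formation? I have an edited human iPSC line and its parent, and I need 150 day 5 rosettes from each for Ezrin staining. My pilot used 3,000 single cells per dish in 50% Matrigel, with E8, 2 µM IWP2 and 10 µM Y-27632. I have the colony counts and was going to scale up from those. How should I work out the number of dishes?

Change the seeding medium before scaling up. E8 has no albumin, and at your density many embedded cells die with only Y-27632 to protect them. Your pilot probably underestimates the achievable yield, and you could end up comparing lumens among a few unusually tough survivors.

First, make your present medium with 10 mg/mL human or bovine serum albumin, which is 1%, keeping the 10 µM Y-27632. Use it for resuspension and the overlay, then drop the albumin after 24 hours. Carry on with both inhibitors. Survival should approach what 10% CloneR provides.

Next, repeat the pilot for both genotypes, because experience elsewhere is mixed and your gain needs measuring. Run triplicates of your original medium, albumin without Y-27632, the two combined, and CloneR, all with IWP2.

Finally, take the new counts under one shared condition. The dishes needed per line are 150 / (3,000 × fraction forming colonies × fraction of colonies you can image), rounded up. Spread these across independent seedings, and score colonies with abnormal or missing lumens too, since those may be your phenotype.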